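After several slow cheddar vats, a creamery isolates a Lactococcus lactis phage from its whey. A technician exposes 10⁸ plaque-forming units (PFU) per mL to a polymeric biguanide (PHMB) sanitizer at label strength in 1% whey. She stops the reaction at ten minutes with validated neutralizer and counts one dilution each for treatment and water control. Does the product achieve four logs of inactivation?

A plaque starts from one infectious unit, whether a lone phage or a cluster. If a fraction s survives in clusters of k, the titer becomes the control titer × s/k. Therefore:

Apparent log reduction = true log kill + log₁₀k.

PHMB can cluster intact phages, so two real logs could, with k = 100, look like four. The neutralizer control says nothing about k, since it involves no active sanitizer.

One plate cannot separate these terms. However, destruction only lowers titer with time and leaves counts proportional to dilution, whereas clusters that form and separate can break both rules.

She should therefore run three trials, sampling at 0, 2, 10, 20 and 30 minutes and plating consecutive tenfold dilutions past the expected blank. If dilution-corrected titers repeatedly disagree, or rebound beyond control scatter, she should report "not quantifiable, aggregation suspected." The highest well-supported titer from ten minutes onward is then minimum survival.

Otherwise she can report a PFU reduction, remembering that constant k escapes detection. The actual bias is unmeasured, but electron microscopy can distinguish clustered from broken particles.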